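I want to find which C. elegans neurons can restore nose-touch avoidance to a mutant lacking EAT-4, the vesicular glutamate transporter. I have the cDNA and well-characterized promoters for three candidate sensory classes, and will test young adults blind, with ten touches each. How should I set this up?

Your protein passes through the secretory pathway, which raises the question of whether it stays with the cell that makes it. Peptide-processing convertases may not. They can sometimes rescue from tissues that make no detectable substrate, possibly by being secreted. That varies between labs and phenotypes, so with a convertase you should check several tissues and confirm by local removal.

Such rescue would need a protein that is released and can still work. EAT-4 spans the vesicle membrane and loads glutamate from its own cell's cytoplasm. When a vesicle fuses, the transporter stays in the membrane and is retrieved, so it can't fill another neuron's vesicles.

Ordinary cell-specific rescue will therefore answer your question. Drive the cDNA from each promoter in the mutant, keep three lines per construct, and compare responses with non-transgenic siblings and wild type. Recovery means that EAT-4 in those neurons is sufficient.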